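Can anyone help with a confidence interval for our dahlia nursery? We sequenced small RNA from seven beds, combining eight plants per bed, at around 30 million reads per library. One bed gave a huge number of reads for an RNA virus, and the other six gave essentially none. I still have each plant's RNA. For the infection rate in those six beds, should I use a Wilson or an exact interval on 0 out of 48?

**Best answer:** Use neither yet, because you have not established that zero. Viral small RNA output depends on the plant's silencing activity as well as virus abundance. Even eight infected plants can give a deep library that looks negative, so your strong bed provides no detection limit for the others.

Run controlled RT-PCR on all seven pools, confirm the products by sequencing, and test every plant from any pool that amplifies. Put your interval on positives divided by plants tested. Meanwhile, report those six beds as undetected by sequencing, with the number infected unknown.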